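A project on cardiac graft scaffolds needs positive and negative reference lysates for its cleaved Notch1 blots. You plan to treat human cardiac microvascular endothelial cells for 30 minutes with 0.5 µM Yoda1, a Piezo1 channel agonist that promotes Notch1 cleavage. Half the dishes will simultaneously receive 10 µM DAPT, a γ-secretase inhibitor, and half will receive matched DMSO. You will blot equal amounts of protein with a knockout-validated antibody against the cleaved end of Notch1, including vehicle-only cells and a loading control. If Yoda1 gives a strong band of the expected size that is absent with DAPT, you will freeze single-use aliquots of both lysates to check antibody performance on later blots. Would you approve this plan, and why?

Let's see what separates these two lysates besides γ-secretase activity. The cells, Yoda1 exposure and harvest time are shared, and the DMSO is matched, so solvent can't explain a difference. Timing is more interesting. Yoda1 opens Piezo1 quickly, whereas DAPT has to reach its target, so adding them together could let some cleavage through. But calcium entry must first lead to shedding of the Notch ectodomain before γ-secretase can cut, which gives a membrane-permeable inhibitor some time. I also know 10 µM to be a generous dose of DAPT in cultured cells.

What about cleaved Notch1 that was there beforehand? Endothelial cells in contact signal to each other, and DAPT stops new production without removing the existing fragment. Thirty minutes might leave a faint band. That would tempt me to pretreat, except that you will only bank the lysates if the band is absent with DAPT. Both leftover fragment and early cleavage would show up on that qualifying blot, so neither can slip unnoticed into your negative reference.

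Could the band vanish for the wrong reason? DAPT blocks cleavage of other substrates too, but the antibody is knockout-validated and specific for the cleaved end, and you require the expected size. An unrelated protein is therefore a poor explanation. Losing many cells to DAPT in half an hour is unlikely, and equal protein with a loading control covers an underloaded lane.

Yoda1 also brings a broad calcium response, and possibly effects outside Piezo1. That would matter if you were claiming a mechanism, but a reference lysate only has to contain the right fragment, however it arose. The vehicle-only cells will show how much was induced anyway. As for storage, both lysates get the same treatment, and single-use aliquots avoid repeated thawing.

So none of these differences undermines the intended use. I'm fairly confident you will get the contrast, and very confident that a pair meeting your criterion will be suitable for checking the antibody. I'd approve the plan as written.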